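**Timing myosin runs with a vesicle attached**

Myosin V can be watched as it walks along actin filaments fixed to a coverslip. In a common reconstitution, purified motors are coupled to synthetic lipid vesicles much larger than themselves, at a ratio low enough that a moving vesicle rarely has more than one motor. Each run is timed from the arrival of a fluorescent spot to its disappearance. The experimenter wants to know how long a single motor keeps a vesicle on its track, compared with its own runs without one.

Negligible drag suggests equal durations, but a spot disappears only when the motor escapes. A slowly diffusing vesicle may hold a detached motor nearby until it rebinds, invisibly joining runs. A taut tether would instead reveal detachment as a backward slip.

Label vesicles in a second color, fit vesicle-bearing and bare runs with the same minimum duration, and bootstrap their ratio. If intrinsic detachment is unchanged and gaps are brief, τ_cargo = τ_bare/(1 − p), where p is the fraction of escapes converted into rebinding. Limited evidence suggests roughly 35-50% longer runs for kinesin-1 with 3 kb DNA, so measure myosin's factor directly.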